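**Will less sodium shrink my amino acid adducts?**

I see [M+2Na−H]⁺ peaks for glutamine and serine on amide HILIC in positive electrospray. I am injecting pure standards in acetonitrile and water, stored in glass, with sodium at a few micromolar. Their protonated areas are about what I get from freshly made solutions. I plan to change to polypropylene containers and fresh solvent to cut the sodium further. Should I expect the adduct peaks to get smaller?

**Best answer:** Make the change and compare absolute adduct areas at the same standard concentration, expecting them to drop. Sodium removal can enlarge these peaks in plasma extracts, probably because a heavy sodium band suppresses the polar amino acids behind it and cleanup relieves that suppression. Your pure standards contain only trace sodium, so there is no such band and essentially no lost ionization to recover. Lowering the supply simply lowers the fraction forming adducts. Small peaks may persist, because the instrument and mobile phase can contribute some sodium too.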